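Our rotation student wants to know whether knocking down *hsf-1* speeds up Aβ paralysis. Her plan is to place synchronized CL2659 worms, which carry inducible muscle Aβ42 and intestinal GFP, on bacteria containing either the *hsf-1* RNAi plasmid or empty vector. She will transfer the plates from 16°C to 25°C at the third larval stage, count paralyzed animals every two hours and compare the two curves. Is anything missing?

The comparison is sound. Co-injection markers become a concern when a *rol-6* strain is scored against an intestinal GFP strain, because Rollers paralyze later with the same Aβ construct. That lag is only loosely documented, but it is reason enough to match markers and check Aβ levels when comparing separate lines.

She is using CL2659 on every plate. The worms share one marker and one integrated array, and no Roller is involved. Only the RNAi treatment differs, so rebuilding strains or adding a pair with another marker would remove no bias from this comparison.

The usual care for feeding RNAi is enough. She should prepare both bacterial cultures alike, confirm the knockdown and check that the groups are at the same stage when warmed. She should also score coded plates and repeat the assay on separate days. She can go ahead with empty vector as her control, and read consistently earlier paralysis as an effect of the knockdown in this strain.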